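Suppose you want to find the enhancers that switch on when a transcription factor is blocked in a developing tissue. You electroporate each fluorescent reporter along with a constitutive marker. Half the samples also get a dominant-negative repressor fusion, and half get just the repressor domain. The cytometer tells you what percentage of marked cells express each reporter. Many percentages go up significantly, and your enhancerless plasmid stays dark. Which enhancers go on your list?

You cannot tell yet. Such fusions can lift even irrelevant enhancers roughly two- to fourfold, and a plasmid that stays dark can miss this entirely. So run an enhancer from an unrelated cell type, one your factor does not control, under both effectors, and make sure its signal is countable. Divide each candidate's fold change by this reference's fold change. List only significant risers whose quotient clearly exceeds 1 in two independent experiments. The rest are indistinguishable from background. That rough range rests on limited evidence, so measure it in your own tissue.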